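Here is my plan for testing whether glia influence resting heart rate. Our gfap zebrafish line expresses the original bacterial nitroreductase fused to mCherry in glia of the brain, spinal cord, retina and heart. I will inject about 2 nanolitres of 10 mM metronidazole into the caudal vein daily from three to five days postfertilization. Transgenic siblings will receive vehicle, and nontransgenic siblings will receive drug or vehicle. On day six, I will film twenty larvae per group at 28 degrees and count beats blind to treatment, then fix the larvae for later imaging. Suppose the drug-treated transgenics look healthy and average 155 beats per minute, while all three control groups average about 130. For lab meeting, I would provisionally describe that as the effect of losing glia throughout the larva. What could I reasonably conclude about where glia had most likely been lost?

Your controls make a good case that the faster heart rate needs both drug and transgene. Injection injury, metronidazole alone and the fusion protein alone are each covered by a group that stays near 130. They do not tell us where cells died, because that depends on where enough drug met the enzyme.

Two nanolitres at 10 mM is 20 picomoles. Spread through a larva of roughly a quarter to half a microlitre, that gives about 40 to 80 micromolar. The original nitroreductase is inefficient with metronidazole and usually needs a bath of around 5 to 10 mM for many hours. Your needle holds that concentration, but the animal receives about a hundredth of it, and this small, permeable molecule will escape into the surrounding water between injections. Even allowing for tissue levels in a bath being below the nominal dose, extensive killing in the brain, spinal cord and retina looks unlikely. The drug can enter those tissues, but there is very little of it.

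Would anywhere get more? Blood from the caudal vein returns to the heart before being distributed, so cardiac glia lie beside each bolus when it is least diluted. Local damage would also fit a change in rate in an otherwise healthy-looking larva, whereas wholesale loss of gfap cells, which include neural progenitors, should cause visible trouble. That makes the heart the best candidate, although its extra exposure is brief and might injure cells without killing them. Activated drug disturbing surviving glia could give you the same pattern across groups.

Your fixed larvae can test this without a new experiment. Count intact mCherry cells in all four tissues, blind, against the vehicle-treated transgenics, since total fluorescence would include lingering debris.

For lab meeting, I would report a roughly 19% rise that depends on drug and transgene, with any glial loss most likely in the heart and the central nervous system probably largely spared. I am fairly confident that loss was not widespread, and much less sure that cardiac glia actually died.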